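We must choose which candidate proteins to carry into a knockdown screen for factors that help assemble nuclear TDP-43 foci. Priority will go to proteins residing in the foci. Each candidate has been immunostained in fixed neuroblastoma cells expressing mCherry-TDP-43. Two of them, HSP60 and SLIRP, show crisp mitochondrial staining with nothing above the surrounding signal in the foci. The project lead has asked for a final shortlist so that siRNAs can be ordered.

Dropping either candidate assumes that its antibody could have seen it inside a focus. Mitochondrial staining does not establish this. Nor would staining the foci with anti-mCherry, which can succeed while a candidate's epitopes stay masked. Evidence for such false negatives is limited, so each antibody will be checked directly before the shortlist is fixed.

We will fuse GFP to each candidate, deleting the mitochondrial targeting sequence to allow nuclear entry while keeping the epitopes. Each fusion will be expressed with and without mCherry-TDP-43, then stained beside experimental coverslips using the original antibody and protocol, with far-red detection throughout. After confirming that diffuse fusion stains, we will compare background-subtracted focus-to-nucleoplasm ratios for GFP and antibody, including dim cells.

A candidate will lose priority only if its antibody follows the fusion into TDP-43 foci while endogenous staining remains flat. If only GFP is enriched, or the fusion stays out of the foci, the candidate will remain listed as unresolved. Entry of an overexpressed fusion will not count as proof of endogenous residence.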